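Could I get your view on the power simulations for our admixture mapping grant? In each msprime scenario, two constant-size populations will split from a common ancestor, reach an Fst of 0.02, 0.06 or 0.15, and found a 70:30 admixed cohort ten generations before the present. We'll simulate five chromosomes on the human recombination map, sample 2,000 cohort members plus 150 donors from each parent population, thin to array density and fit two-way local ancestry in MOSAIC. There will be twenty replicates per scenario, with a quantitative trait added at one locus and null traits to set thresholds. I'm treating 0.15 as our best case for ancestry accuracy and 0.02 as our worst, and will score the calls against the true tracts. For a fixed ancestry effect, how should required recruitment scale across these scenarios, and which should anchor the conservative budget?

For a fixed effect per ancestry copy, recruitment should scale roughly as 1/r², where r² is the squared correlation between inferred and true ancestry dosage at the locus. True dosage variance is about 0.42 in every scenario, so divergence matters mainly through call quality. Purely for illustration, r² values of 0.95, 0.85 and 0.60 would require 1.05, 1.18 and 1.67 times the sample needed with perfect calls.

The risk is treating Fst as sufficient to define the worst case. It is a natural guide when ancestry is read from allele frequencies at separate markers, but MOSAIC copies haplotypes, so its accuracy also depends on how closely the donors match the cohort's ancestors. You can reach 0.02 with an effective size of 1,000 and about 40 generations of separation, or 50,000 and about 2,000 generations. In the first case, 150 donors supply long, distinctive matches. In the second, matches are short and harder to see at array density. Your 0.02 scenario could therefore be misleadingly easy, and scoring against true tracts would not expose that. I expect your ordering to hold at a common population size, but am much less sure of the gaps.

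Twenty replicates of 2,000 people should estimate r² well, and ten generations leaves tracts long enough for array markers. The default coalescent imperfectly represents recent pedigrees, but that should matter little for single-locus accuracy. Thresholds from five chromosomes, however, would be too lenient for a full scan, probably understating recruitment by a tenth or more.

Run the three scenarios at a common effective size of 10,000, varying split time, and add a 0.02 scenario at 50,000. Calculate the perfect-call sample size with your null threshold extrapolated to the whole genetic map, then divide by each scenario's r². Anchor the budget on the lowest r², most likely the large-population 0.02 case, stating that it assumes well-matched donors.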